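A strong starvation signal in well-fed cells is easily read as exhausted medium. Yet bafilomycin, added to measure cellular recycling by blocking its last step, raises that signal itself, probably through reactive oxygen species. Taking those cells as the baseline can make real starvation seem weak.

The problem extends to any tool that acts on living material. When it moves the controls in the same direction as the treatment, part of the response is spent before the comparison begins. Users planning work like the following should allow for this.

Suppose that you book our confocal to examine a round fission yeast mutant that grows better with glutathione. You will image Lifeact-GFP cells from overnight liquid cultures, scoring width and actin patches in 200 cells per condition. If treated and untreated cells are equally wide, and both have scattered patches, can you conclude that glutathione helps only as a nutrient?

Lifeact corresponds to bafilomycin, and your untreated mutant to the fed control. On limited evidence, Lifeact-GFP can partly correct mutant shape even while patches stay scattered. It may therefore hide a structural benefit and leave nutrition looking like the only explanation.

Before drawing that conclusion, bring us calcofluor-stained wild type and mutant, each with and without reporter and glutathione. Confirm that the growth benefit occurs in these liquid cultures. If the reporter changes width or its response, rely on untagged cells. If those are clearly defective and grow better without narrowing, the reporter doesn't explain the negative.

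Nutrition still needs its own test. Delete a glutathione-degrading dipeptidase and measure growth across twofold dilutions, then image at an effective dose beside untreated double mutants. Needing more glutathione implicates breakdown products, stronger rescue suggests the intact molecule, and no change is ambiguous.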